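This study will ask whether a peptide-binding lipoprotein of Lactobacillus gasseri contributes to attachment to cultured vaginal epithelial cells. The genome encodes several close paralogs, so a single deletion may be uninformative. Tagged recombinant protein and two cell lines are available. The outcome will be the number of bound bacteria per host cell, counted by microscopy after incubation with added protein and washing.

The primary comparison will use a competitor shown to bind host cells only. Full-length protein may reassociate with bacteria and bridge them to the epithelium, turning an expected decrease into an increase that can exceed tenfold. The frequency of this behavior across strains is unknown, so we will test for it.

Binding to each partner will be measured by flow cytometry against antibody-only controls. If both are bound, we will remove the N-terminal region and express the predicted substrate-binding domain. A construct will qualify only if host binding is retained and bacterial binding is at background.

Fragment, full-length protein and irrelevant protein will be run concurrently at 0.1, 1 and 10 µg/ml, added with bacteria for one hour. Doses will be extended if the fragment is not saturating. R will be the outcome divided by its irrelevant-protein value, and percent inhibition will be 100 × (1 − R).

Fragment R below one with full-length R above one will support bridging and a role in attachment, although paralogs may share the sites. A flat full-length result will be considered inconclusive. A flat result with saturating fragment will prompt testing on the second line.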